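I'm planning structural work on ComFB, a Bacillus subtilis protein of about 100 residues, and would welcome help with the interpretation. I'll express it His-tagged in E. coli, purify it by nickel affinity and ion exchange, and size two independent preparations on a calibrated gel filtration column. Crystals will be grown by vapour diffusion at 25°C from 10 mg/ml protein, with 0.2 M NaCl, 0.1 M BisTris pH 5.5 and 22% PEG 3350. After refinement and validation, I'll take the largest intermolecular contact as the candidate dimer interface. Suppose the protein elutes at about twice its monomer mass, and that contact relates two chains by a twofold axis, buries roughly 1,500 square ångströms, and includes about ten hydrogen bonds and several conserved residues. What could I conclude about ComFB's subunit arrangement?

A chain of 100 residues weighs roughly 11 to 13 kDa with its tag, so 10 mg/ml is about 0.8 mM. Such a concentration could favour a contact that exists only in the crystal. However, gel filtration typically runs at roughly tens of micromolar after dilution, where a weak, millimolar association would largely fall apart. Ordinary packing contacts also tend to bury only a few hundred square ångströms per chain. Even if 1,500 is the total for both chains, 750 each is roughly a tenth of a monomer's surface, which is substantial for this protein.

An elongated monomer could also elute early, but doubling its apparent mass requires a hydrodynamic radius about 26% larger. That is possible with an extended shape or long disordered tails, which the structure would help reveal. It would not explain a separate finding of a sizeable, conserved, twofold interface.

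The reasonable conclusion is that purified ComFB is a symmetric homodimer, and that this contact very probably represents its solution interface. Multi-angle light scattering and an interface mutation would strengthen the assignment, although the data already support it. Whether dimerisation is required for function in Bacillus remains a separate question.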